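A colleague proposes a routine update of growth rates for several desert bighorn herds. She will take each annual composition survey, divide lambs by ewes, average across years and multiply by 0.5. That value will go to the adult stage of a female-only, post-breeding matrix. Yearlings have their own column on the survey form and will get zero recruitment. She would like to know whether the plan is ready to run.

The plan relies on the yearling column to keep nonbreeders out of the ewe count. In southwestern desert bighorn, that column often holds few animals or none, even when ewes number 50 or more. Some yearlings may be missed or truly absent, but the more likely story is that a varying share of both sexes is entered as ewes. Her ratio would then be too low for the adults she applies it to.

She should first calculate expected yearlings per sex as half the previous lamb count times plausible survival, taking coverage into account. Herds whose records agree with that need no revision.

For herds that regularly fall below it, she should define R as lambs divided by the sum of ewes and all yearlings, including unsexed ones. Confusion between those classes then has no effect, and little changes if yearlings really are rare.

The essential revision is to replace the zero. Adult females receive R and yearling females receive 2R, each multiplied by 0.5 for female lambs. Yearling females seldom give birth, but they are the model's only representatives of the two yearling sexes in the denominator.

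Next comes an arithmetic check before halving. A hypothetical herd with 105 adult ewes, 15 yearlings of each sex and 54 lambs has R = 0.40. Adults alone yield 42 lambs, including yearling females once yields 48, and including them twice yields 54. Exactness depends on equal yearling sexes and matching yearling shares in matrix and survey.

She should also confirm from photographs or marked sheep that young males reach the denominator. If many don't, doubling overshoots. One plus the denominator's yearling male:female ratio is the first alternative to try, though its practical value is unconfirmed.

Getting the lambs back is guaranteed by the algebra and leaves unsettled which model predicts growth better. I recommend revising the herds with persistent shortfalls and testing their projections against later abundance estimates.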